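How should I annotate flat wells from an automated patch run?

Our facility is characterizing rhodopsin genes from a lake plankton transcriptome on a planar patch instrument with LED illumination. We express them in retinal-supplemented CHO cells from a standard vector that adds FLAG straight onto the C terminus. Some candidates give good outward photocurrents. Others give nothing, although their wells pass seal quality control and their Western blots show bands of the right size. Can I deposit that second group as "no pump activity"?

Deposit them as "undetermined" unless you can retest them. What you measured was each protein with FLAG on its tail, and even a small epitope there can abolish the current of a good pump. Tolerance varies among rhodopsins, so your responders do not clear the vector for the others. A band shows only that protein was made.

Leave the responders as they are, and order two plasmids for each silent gene.

The first should encode the unmodified protein with its natural ending. This isolates the effect of FLAG, but it can still fail if too little protein reaches the plasma membrane.

The second tackles delivery and tag placement together. From the N terminus, it should encode rat gastric H+/K+-ATPase β-subunit residues 1–105, Coccomyxa rhodopsin residues 1–10, your candidate without any predicted targeting peptide, the Kir2.1 Golgi trafficking signal, eYFP and the Kir2.1 endoplasmic reticulum export signal.

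Run both on the same plate as the FLAG version and an established pump, keeping cell passage, retinal and illumination alike. Collect light responses between −120 and +30 mV, and image spare cells. If simply dropping FLAG brings current back, the epitope is the likely culprit. To examine delivery, compare the eYFP design with and without its leader. A brighter surface together with more current suggests that delivery was holding it back.

Before annotating a recovered current as proton pumping, confirm that it persists with N-methyl-D-glucamine in place of sodium and aspartate in place of chloride. Between about pH 5.6 and 8.8 outside, expect outward current that declines in acid and at negative potentials. A sign change suggests a channel and warrants resequencing, with attention to the conserved arginine in helix III.

Support for this design is narrow, amounting to about one protein in oocytes, so your plate is the test of whether it transfers. Genes that remain silent need a separate kind of assay, performed without a tag.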